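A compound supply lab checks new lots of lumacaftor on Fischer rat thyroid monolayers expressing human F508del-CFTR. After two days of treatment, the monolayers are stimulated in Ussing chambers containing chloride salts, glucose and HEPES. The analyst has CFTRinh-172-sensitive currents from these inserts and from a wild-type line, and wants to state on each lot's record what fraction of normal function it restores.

Current is channel number times open probability times single-channel current. Correctors raise the number, but rescued channels also respond to bath phosphate, probably by opening more.

Let M and W be corrected and wild-type currents with phosphate present. Omitting it gives M/k but leaves W unchanged, so the reported percentage becomes 100M/(kW). Normalization never cancels k, which is roughly 2.5 to 4 for lumacaftor.

Because k varies and is thinly documented, remeasure instead of multiplying. Put about 3.6 mM phosphate in both baths, retain the apical sodium it requires, and calculate 100M/W.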